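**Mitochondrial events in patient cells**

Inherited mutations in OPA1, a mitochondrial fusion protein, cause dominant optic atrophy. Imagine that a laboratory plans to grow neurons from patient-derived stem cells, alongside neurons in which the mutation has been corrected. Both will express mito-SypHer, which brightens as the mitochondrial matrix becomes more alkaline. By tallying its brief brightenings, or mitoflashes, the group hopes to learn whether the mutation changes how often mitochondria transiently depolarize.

A flash tally depends on how often mitochondria depolarize and on coupling, the proportion of depolarizations that yield a detectable flash. These can change separately. In cultured mouse embryonic fibroblasts, complete OPA1 loss brings coupling close to zero with little change in depolarization frequency, although results vary from one laboratory to another. Whether a disease mutation does this in neurons is an open question. If it does, patient neurons would look deceptively quiet, so measure coupling in both lines before interpreting the tally.

Begin by loading the potential dye TMRM. Working concentrations are 20 nM for fibroblasts and 4 nM for HeLa cells, so low nanomolar loading is the first thing to try in neurons. Record both probes together at 37°C and roughly one frame per second, with 488 nm excitation for SypHer and 561 nm for TMRM.

Next, find depolarizations using only the TMRM images. This matters most, since a search that starts from flashes cannot find an event that lacks one. Accept abrupt, reversible losses that are distinct from baseline noise, trying a threshold based on that noise first, and reject changes in focus. Collect a few dozen per line initially. When events are hard to find, confirm dye loading and polarization before deciding that they are infrequent.

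Then inspect SypHer at each event's position and time, starting with a tolerance of one frame between onsets. Divide matched events by all depolarizations to obtain coupling, and calculate depolarizations per cell per minute. Use the corrected neurons as the benchmark, without assuming that they share the nearly complete coupling of normal fibroblasts.

Where coupling is low or differs, report both quantities, and examine depolarization depth, resting TMRM signal, resting pH and the sensor's response range before assigning a cause. Where it is high in both lines, go on to count flashes under those conditions.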